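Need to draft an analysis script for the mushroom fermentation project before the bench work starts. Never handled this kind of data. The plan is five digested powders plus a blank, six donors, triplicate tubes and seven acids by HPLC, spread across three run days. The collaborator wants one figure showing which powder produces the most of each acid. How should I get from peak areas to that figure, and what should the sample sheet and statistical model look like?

Plan a time zero sample from every tube, since digests can carry acids even after dialysis, which the blank can't correct and which could change your ranking.

I'd fit standard curves for each run day, convert areas to mM and correct for dilution. Subtract each tube's starting value, then that donor's mean blank change. Average the triplicates, since your real replication is six donors.

Give the sample sheet one row per sample (216, from 108 tubes sampled twice), with ID, tube, time, donor, powder, replicate, mass, volume, dilution, run day and injection order. Join peak areas by ID, flagging values below quantification. Run two complete donors daily in random order, with a pooled QC sample.

For each acid, fit net ~ powder + (1|donor) in R's lmerTest, with Tukey comparisons from emmeans. Donor absorbs the day effect. If spread grows with concentration, allow unequal variances in nlme, since net changes can be negative.

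Plot seven panels of net production showing donor points, powder means and 95% intervals, and tabulate starting concentrations. Test the script on simulated data first.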